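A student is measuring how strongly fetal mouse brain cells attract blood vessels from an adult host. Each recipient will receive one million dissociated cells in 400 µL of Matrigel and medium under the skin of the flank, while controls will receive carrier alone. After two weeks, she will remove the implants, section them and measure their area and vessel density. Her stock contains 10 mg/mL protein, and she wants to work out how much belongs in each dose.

The usual approach is to keep Matrigel comfortably above 3-4 mg/mL so that it gels firmly. Its flaw is that firmness does not always make a better graft. In a small cortical cavity packed with fetal cells, extra matrix can leave border gaps and inconsistent fill, and a 20% mix is a better starting point. Walls and crowded cells may supply the missing support. That explanation is untested and laboratories disagree on the benefit, so cavity work needs its own dilution pilot.

Whether the exception matters here follows from how the measurements arise. Vessel density is counted within a section. A section requires a recoverable implant, and that requires something to hold the injected liquid together for two weeks.

Loose flank tissue provides no small, fixed cavity. Nor can the cells help, since 1,000,000 ÷ 400 gives only 2,500 per µL, about two hundred times fewer than in a packed cortical graft. The matrix must therefore form the plug, and the conventional rich mix is correct.

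Because dilution conserves protein, stock volume = final volume × target concentration ÷ stock concentration. Choosing 7.5 mg/mL for a durable plug gives 400 × 7.5 ÷ 10 = 300 µL of stock. The procedure follows directly.

1. Chill the Matrigel, tips and syringes.
2. Suspend one million cells in 100 µL of cold medium per dose, preparing extra for syringe losses.
3. Blend in 300 µL of stock per dose. Make controls at the same concentration from the same lot, since matrix itself affects vessel entry.
4. Inject slowly under the approved anesthesia protocol, and pause before withdrawing the needle to limit leakage.
5. Confirm that a discrete lump has formed.
6. Recover the plugs at two weeks, section them at matched depths, and compare vessels per unit area between groups.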